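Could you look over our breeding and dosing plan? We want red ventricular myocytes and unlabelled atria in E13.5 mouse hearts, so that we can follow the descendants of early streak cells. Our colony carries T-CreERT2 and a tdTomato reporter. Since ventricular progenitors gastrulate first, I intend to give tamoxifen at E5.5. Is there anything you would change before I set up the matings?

Change the driver. Your target cells express T weakly, while atrial progenitors express it strongly just hours later. Dosing so far ahead should label sparsely, with no assurance of sparing atria, and dosing early on E6 favours atria roughly threefold. Use Foxa2-CreERT2, which the atrial lineage lacks. Mate for two hours, call that E0, and gavage 0.08 mg/g at E6 plus 21 hours. Expect around a tenth of ventricular myocardium to be red, some blank hearts, and label in outflow tract, endoderm and axial mesoderm. Confirm atrial exclusion in your E13.5 sections.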